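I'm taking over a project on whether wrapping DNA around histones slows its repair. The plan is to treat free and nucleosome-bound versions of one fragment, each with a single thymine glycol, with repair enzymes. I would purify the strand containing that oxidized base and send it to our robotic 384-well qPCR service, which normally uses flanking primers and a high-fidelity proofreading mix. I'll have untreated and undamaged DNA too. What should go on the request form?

The service's defaults worry me, because I need unrepaired strands to amplify badly. In a synthetic hairpin, thymine glycol delays Taq amplification by up to nearly six cycles, about 50-fold, when the primer lies across it and ends one nucleotide further on. Primers ending earlier discriminate less there, and proofreading enzymes collapse the delay to about one cycle. If my fragment behaves likewise, unrepaired nucleosomal DNA would look substantially repaired, hiding the protection I want to measure.

So my two essential requests are a non-proofreading mix, such as Power SYBR, and that +1 primer, with A facing the lesion.

I'll specify 200 nM for each primer and a touchdown program, with ten cycles stepping down from 64 °C by 0.4 °C each and thirty more at 60 °C. In the hairpin this leaves around 1% background. The robot should deliver between 1 attomole and 1 femtomole per well, since that substrate gives false positives below the range and signal during touchdown above it.

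I can't assume the best position survives a change of sequence. Plate one will therefore hold equal amounts of damaged and undamaged strand, with primers ending several bases short and at −1, 0, +1 and +2. A lesion-free amplicon on the same strand will normalize loading. Should all the gaps be narrow, I'll check lesion purity, stray proofreading activity and amplification of leftover complementary strand. With those excluded, enzymatic cleavage at the lesion is my first thing to try.

For the samples, I'll take test minus reference threshold cycle and subtract the undamaged control's difference to get ΔΔCt. Assuming doubling, f = 2^(−ΔΔCt), and repair is (f − b)/(1 − b), with b being f for untreated DNA.

I'll book the comparison plate first, then submit the nucleosome samples with whichever primer gives the widest gap and good amplification of undamaged DNA.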